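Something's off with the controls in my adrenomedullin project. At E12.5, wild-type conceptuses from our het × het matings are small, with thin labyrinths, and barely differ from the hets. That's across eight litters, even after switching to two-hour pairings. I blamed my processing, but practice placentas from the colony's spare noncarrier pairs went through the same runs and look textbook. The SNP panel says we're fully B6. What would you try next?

My best bet is the mother's genotype. Your wild-type littermates all developed in Adm heterozygous dams, whereas your textbook placentas came from wild-type dams. Reduced maternal adrenomedullin is known to impair implantation, placentation and fetal growth, even for wild-type conceptuses.

I'd set up reciprocal crosses alongside a baseline, using age-matched littermates as parents and keeping your two-hour pairings:

- A wild-type dam × het sire gives wild types and hets in a normal uterus. I'd expect these wild types to look normal.
- A het dam × wild-type sire gives the same fetal genotypes. If only this cross has thin labyrinths, the effect is maternal and doesn't require null littermates.
- A wild-type dam × wild-type sire provides the baseline. If these also look poor, suspect a background or husbandry difference from your spare pairs. A SNP panel can miss substrain differences and new mutations, so match housing and backcross to fresh B6 stock.

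Start with five or six litters per cross and treat the dam as the experimental unit. Record implantation spacing, resorptions, fetal sex, and fetal and placental weights. Stage by limb morphology to separate delay from a specific placental defect, and measure labyrinth area blind on midline sections.

While those breed, re-genotype a few wild types from embryonic tissue with separate reactions for each allele, since mutant band dropout would disguise hets as wild types. Also check any uterine photographs for crowded or unevenly spaced implantations, which occur in Adm het dams and would support a maternal effect.

If the crosses are ambiguous, transfer wild-type embryos into het and wild-type recipients, which separates the maternal environment from an oocyte effect.

Keep your eight litters. Those wild types are still the right controls for fetal genotype within a het mother, and the maternal effect may be a result in its own right.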